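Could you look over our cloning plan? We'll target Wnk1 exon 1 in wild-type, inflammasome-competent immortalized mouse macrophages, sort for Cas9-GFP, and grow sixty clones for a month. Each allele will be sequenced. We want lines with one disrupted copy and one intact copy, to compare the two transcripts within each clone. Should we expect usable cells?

Macrophages are notoriously hard to get constructs into, but your GFP sort deals with that. What catches my eye is the long outgrowth after a potentially harmful edit, since genotypes that survive badly vanish before they can be collected. That may well happen in your plates. With NLRP3 functional, cells losing both Wnk1 copies probably die by pyroptosis, which is why people seeking nulls should use parents lacking NLRP3, ASC or caspase-1, or delete with Cre and skip cloning.

To spoil a project, though, the selection has to remove the genotype that you want. You want heterozygotes. Their remaining allele restrains NLRP3, and they do come through cloning, so the loss of nulls costs you only clones that you would discard.

Expect a mixture of wild types and usable heterozygotes, in proportions that depend on your guides. Keep your present line, clone as planned, and choose those whose sequences show one disrupted and one intact allele.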